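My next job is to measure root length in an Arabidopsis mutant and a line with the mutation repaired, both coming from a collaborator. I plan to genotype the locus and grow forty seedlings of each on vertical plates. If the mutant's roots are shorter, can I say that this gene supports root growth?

A quick answer could blame this gene for another mutation's effect, which all forty seedlings would simply repeat. Herpes simplex virus 1 mutants and repaired controls, from one strain and source, can differ by about a dozen protein-altering changes outside the target. Plant numbers may differ, but I should check. I will sequence whole genomes from the seed batches I actually sow, align them to one reference and list unshared variants. I will credit the gene only once the backgrounds match or independent, sequenced mutants confirm the short roots.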